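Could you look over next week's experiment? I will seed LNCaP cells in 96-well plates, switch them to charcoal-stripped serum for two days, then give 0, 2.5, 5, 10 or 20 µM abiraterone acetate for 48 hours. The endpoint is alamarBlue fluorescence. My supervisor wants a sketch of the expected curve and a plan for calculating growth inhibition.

Sketch fluorescence climbing above vehicle, most clearly at 10 and 20 µM, with cell number flat or slightly lower. The drug appears to make each cell reduce more dye, so the usual inhibition calculation could label it a stimulant. This expectation rests on one laboratory's work, so get the size from a pilot.

1. Make DNA content or direct counts your growth endpoint. Run matched wells for alamarBlue and ATP at every dose, and inspect morphology.
2. Find the linear range for density and incubation, starting with 3% reagent for two hours.
3. Include vehicle in complete and stripped serum. Compare drug wells with the stripped vehicle, because stripping itself lowers all three readouts.
4. Include cell-free wells with drug and dye, remembering that clean blanks cannot exclude a change inside cells.
5. Subtract blanks, divide each readout by vehicle, and calculate R = relative fluorescence / relative DNA.

If R stays above one across independent experiments, report increased reducing activity per unit DNA. Calculate inhibition from the DNA or counts.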